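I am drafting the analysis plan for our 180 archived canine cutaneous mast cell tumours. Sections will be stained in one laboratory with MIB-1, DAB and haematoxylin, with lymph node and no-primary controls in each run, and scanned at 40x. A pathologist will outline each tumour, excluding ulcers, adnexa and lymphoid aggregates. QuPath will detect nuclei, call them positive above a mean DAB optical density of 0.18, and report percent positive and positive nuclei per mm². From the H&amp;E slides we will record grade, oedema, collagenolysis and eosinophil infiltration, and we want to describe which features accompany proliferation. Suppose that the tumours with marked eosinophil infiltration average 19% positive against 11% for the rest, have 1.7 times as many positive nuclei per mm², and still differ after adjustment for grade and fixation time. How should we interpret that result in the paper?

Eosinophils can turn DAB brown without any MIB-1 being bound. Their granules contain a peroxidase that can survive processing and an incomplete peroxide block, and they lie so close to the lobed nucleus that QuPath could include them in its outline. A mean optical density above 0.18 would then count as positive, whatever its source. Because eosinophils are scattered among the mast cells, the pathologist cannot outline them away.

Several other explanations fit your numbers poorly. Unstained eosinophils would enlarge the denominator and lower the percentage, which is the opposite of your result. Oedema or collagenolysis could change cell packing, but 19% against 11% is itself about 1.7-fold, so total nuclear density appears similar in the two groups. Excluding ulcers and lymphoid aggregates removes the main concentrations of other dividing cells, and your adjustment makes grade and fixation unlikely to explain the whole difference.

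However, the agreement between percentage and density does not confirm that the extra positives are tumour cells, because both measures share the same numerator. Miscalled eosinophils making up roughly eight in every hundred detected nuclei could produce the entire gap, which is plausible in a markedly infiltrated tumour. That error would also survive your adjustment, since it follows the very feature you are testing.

Would a clean no-primary control rule this out? Even on an eosinophil-rich section, it would only exclude colour produced without MIB-1, such as residual peroxidase activity. Eosinophils could also bind the primary antibody nonspecifically, leaving that control blank while still crossing your threshold on the stained slide. We therefore need to know which cells QuPath is counting on the MIB-1 sections themselves.

I would have the pathologist identify a sample of positive detections in both groups, noting whether each is a mast cell nucleus, a granulocyte or another cell. Then recount a subset of tumours using only recognisable mast cells, with the scorer unaware of the automated results.

Until that is done, the paper should say that heavily infiltrated tumours contain more DAB-positive detections, and that nonspecific granulocyte staining could inflate both percentage and density. A real association remains possible, but you should describe it as greater tumour proliferation only if the difference persists among mast cell nuclei.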